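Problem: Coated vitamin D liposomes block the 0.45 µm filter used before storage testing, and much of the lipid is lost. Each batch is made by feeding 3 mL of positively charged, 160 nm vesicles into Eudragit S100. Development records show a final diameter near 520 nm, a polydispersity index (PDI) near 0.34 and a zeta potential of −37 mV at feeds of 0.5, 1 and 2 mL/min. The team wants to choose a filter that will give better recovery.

Likely cause: The filter may be catching aggregates formed during coating, and wider pores would simply pass them into the storage test. Dividing volume by feed rate gives addition times of six minutes, three minutes and 90 seconds. All are probably long enough for vesicles that have already turned negative to bind incoming positive ones, even with polymer to spare. Matching sizes therefore do not clear the feed step. Nor does the zeta potential, which shows adsorption but hardly changes with rate.

Remedy: Correct the coating before choosing a filter. Step 3 is the priority.

1. Measure size, PDI and zeta potential before coating.
2. Start with 3 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, on ice at 1000 rpm. Add 3 mL of liposomes at 5 mM lipid and stir for 30 minutes.
3. Prepare replicates using an existing feed, 250 µL/s (15 mL/min, taking 12 seconds) and one fast syringe push. Quick delivery should let the vesicles become negative almost simultaneously. Select the reproducible condition with size and PDI nearest the starting values, measured before filtration. Treat rate as unimportant only if the fastest delivery is also no better.
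4. For remaining aggregation, increase stirring, lower the lipid concentration or raise the vesicle charge. Separately, test polymer levels on either side of the current one. Scarce polymer causes clumping, but extra polymer is not always beneficial. Visible aggregates can form around 0.25 mg/mL S100 or 10 mM lipid.
5. Inspect the best preparation by electron microscopy, since clusters can survive at a PDI near 0.1. Then measure filter recovery again.

Limits: The explanation is inferred, and support for fast addition comes from a single bench formulation. The speed required is unknown, so confirm the improvement locally. For larger batches, keep addition brief and make sure mixing keeps up.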